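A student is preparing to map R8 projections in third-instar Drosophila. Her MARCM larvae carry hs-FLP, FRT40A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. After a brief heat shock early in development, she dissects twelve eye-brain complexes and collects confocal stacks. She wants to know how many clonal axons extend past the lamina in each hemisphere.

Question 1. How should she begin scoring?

Find and exclude Bolwig's nerve, then count only axons traceable to green cell bodies in the disc. Expect this larval optic nerve to express GFP despite Tub-Gal80, so counting everything adds one false projection per hemisphere.

Question 2. What should a clone-free sample show?

It should show one green bundle passing through the optic stalk into the brain, without cell bodies in the disc.

Question 3. How can she verify that expectation?

Because the supporting evidence is limited, she should look for the bundle in unshocked larvae of her full genotype.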